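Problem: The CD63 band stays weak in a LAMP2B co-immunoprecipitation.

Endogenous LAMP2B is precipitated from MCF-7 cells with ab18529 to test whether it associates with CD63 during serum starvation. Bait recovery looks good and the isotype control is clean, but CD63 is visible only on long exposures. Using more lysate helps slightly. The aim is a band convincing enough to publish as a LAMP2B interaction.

Possible cause: The CD63 may be attached to LAMP2A, which associates with CD63 and Alix and can be captured in quantity by ab18529. Scaling up would just strengthen a misleading band.

Action: Check the eluate using a LAMP2A-specific antibody such as ab18528, because this behavior is not established across cell lines or lots. If LAMP2A is detected, redo the precipitation in an exon 9A knockout that still expresses LAMP2B and CD63. Attribute CD63 to LAMP2B only when its recovery withstands LAMP2A loss and is abolished by LAMP2B loss. Until then, leave it unassigned.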